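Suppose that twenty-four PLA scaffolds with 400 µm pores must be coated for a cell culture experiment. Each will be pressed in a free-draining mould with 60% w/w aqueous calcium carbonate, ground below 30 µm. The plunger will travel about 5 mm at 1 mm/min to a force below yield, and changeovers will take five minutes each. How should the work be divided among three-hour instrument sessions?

Before adding up durations, ask whether any of them affects the product. One here is time spent squeezing a wet mixture in an unsealed space. As liquid seeps away, such a mixture grows harder to push into openings.

The proposed stroke allows five minutes of seepage. It reaches the specified force but leaves a scant coating, probably because the slurry stiffens outside the pores. The obvious answer, four hours across two sessions, would thus schedule twenty-four poorly coated specimens.

Infiltration improves with plunger speed up to about 100 mm/min, so the timetable should assume 100–200 mm/min, maintained to the target force. Each stroke then lasts three seconds or less, and the batch takes just over two hours. Reserve one session, use its first half hour to check overshoot and adjust the stop trigger on spares, and press all twenty-four at the same high speed.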